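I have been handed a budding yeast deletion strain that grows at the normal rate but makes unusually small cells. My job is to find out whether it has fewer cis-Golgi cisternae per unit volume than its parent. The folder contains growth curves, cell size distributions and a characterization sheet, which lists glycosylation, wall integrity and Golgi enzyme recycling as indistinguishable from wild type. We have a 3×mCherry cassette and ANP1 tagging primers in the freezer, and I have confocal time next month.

Anp1 is the usual choice, so I only need to ask whether this deletion touches anything Anp1 does or depends on. It is a mannosyltransferase subunit, and a mutant with compromised glycosylation or a weak wall may not tolerate a bulky tag on it, even while growing normally. It also relies on retrograde transport to stay in the Golgi. With faulty recycling, its puncta could fade and I would undercount cisternae. In a strain like ecm9Δ, I would therefore pick a marker outside the impaired pathway.

The growth curves alone would not settle this, but the characterization sheet does. Glycosylation, the wall and recycling are all normal, so neither concern applies. I will use Anp1-3×mCherry.

I will transform mutant and parent together, confirm integration by PCR and keep a few independent clones of each. Then I will collect z-stacks of log-phase cells at identical settings, count puncta with one detection threshold and divide by each cell's volume. The primers we already have will do, so I can start the cultures tonight.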